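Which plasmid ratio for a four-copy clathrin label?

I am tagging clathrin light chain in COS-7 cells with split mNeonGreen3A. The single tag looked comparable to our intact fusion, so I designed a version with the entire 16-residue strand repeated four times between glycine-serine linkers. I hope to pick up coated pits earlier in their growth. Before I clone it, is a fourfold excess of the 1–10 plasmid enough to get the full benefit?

The words "entire 16-residue strand" stand out, because every repeat then retains two terminal methionines predicted to help the copies stick together. Your plasmid ratio is fine, but that array will probably add only about a third to your signal.

Take those methionines and the preceding aspartate off all four repeats, since the barrel hardly needs them. Cap each repeat with either one aspartate or two, and try both designs with phenylalanine 12 changed to tyrosine as well. Pick by expression-normalized brightness of the four-copy fusions, with your present design as the control. Good single-tag performance does not predict the winner.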